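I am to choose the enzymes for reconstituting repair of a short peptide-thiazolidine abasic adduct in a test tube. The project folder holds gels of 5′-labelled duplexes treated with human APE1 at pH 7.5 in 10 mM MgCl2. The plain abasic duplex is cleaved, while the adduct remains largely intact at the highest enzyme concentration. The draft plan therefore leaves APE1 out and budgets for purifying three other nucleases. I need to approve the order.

Every gel in the folder used 10 mM magnesium. That concentration suppresses APE1 incision of this type of adduct while allowing rapid cleavage of plain abasic sites, so the healthy positive control does not justify dropping the enzyme. We might buy replacements for an activity we already have. The order can wait for these steps.

1. I will combine 60 fmol labelled strand and 200 fmol complement per 10 µl, annealing for ten minutes at 4°C immediately beforehand to limit reversion.

2. I will compare 20 mM HEPES-NaOH pH 7.5 plus 10 mM MgCl2 against 30 mM HEPES-NaOH pH 6.8 plus 0.1 mM MgCl2, each containing 50 mM NaCl, 5 mM DTT and 0.2 mg/ml BSA. Any incoming EDTA must be counted against that small magnesium supply.

3. I will cover 0.1 to 600 nM APE1 at 30°C, withdrawing samples at 0, 5, 10, 20, 30 and 40 minutes. The low-magnesium reaction should level off around 10–20 nM, after which only waiting longer helps.

4. I will include abasic and undamaged duplexes, and confirm that the adduct survives both without enzyme and with APE1 when 10 mM EDTA replaces magnesium.

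5. From 20% urea gels, I will measure the fraction of signal remaining as adduct, because product could come from contaminating abasic DNA. Its natural logarithm against time has slope −k, giving a half-life of 0.693/k for each distinct phase.

6. I will repeat with a 3′ label. A downstream fragment slower than the abasic product distinguishes direct incision from reversion or exonuclease pausing.

If that fragment appears and adduct loss beats the controls, APE1 stays, with its buffer specified, and our next need is something to remove the peptide-bearing end. I will exclude it only if prolonged incubation with excess enzyme fails in both buffers while the abasic control is cut. Neither outcome would establish what happens in cells or with whole proteins attached.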